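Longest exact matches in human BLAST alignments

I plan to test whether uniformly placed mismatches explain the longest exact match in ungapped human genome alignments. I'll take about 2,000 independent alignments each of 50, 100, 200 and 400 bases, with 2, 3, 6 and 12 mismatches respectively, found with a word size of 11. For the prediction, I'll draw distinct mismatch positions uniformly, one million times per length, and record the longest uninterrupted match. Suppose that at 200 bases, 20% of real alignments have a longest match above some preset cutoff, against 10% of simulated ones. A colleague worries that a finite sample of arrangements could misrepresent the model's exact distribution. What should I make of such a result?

The obvious reading is that real alignments contain long exact matches more often than uniform mismatch placement predicts, in this case twice as often at your preset cutoff.

Your colleague's concern would undo that if simulation error were comparable to the ten-point gap. With one million independent draws and a probability near 0.10, the standard error is the square root of 0.1 × 0.9 ÷ 1,000,000, or 0.0003. The model's exact value is therefore very likely between 9.94% and 10.06%. It doesn't matter that you sample only a small fraction of the possible arrangements, because precision depends on the number of draws. A million could be inadequate for an event occurring a few times per million, but here you would observe about 100,000.

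The real alignments contribute much more uncertainty, and even that is modest. With 2,000 independent alignments, 20% has a standard error of about 0.9 percentage points, giving a 95% interval of roughly 18% to 22%. The search also cannot have selected for longer matches through its word size, since six mismatches in 200 bases always leave a run of at least 28, well above 11.

The obvious reading holds. Uniform placement does not explain the longest matches at 200 bases, and the excess indicates that mismatches are unevenly distributed, leaving longer clean stretches. Computing the exact distribution would not change that conclusion.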